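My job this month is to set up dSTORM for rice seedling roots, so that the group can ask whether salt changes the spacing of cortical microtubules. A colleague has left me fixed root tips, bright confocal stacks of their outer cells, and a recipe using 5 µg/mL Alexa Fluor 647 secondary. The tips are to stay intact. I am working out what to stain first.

Those stacks tell me that the antibodies bind, but I need to see molecules one at a time. With the wall limiting TIRF, a normal dose lights up dye throughout the illuminated tissue and puts several active emitters in one spot. Reconstruction may fail altogether.

So my first job is a steep dilution of the secondary. I will try 0.4, 0.1, 0.04 and 0.02 µg/mL for three hours at 37°C, always after about 1 µg/mL primary, then wash and postfix. My guess is that one of the middle two will win. Support for that is thin and inconsistent across labs, so I need to test it in rice.

I will rank the samples by σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the point spread function's standard deviation, a is pixel size, N is photons per blink and b is background noise in photons per pixel. I must keep that last term, since it can dominate in tissue. The smallest σ wins, provided the filaments stay continuous. Missing stretches would corrupt our spacing measurements.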